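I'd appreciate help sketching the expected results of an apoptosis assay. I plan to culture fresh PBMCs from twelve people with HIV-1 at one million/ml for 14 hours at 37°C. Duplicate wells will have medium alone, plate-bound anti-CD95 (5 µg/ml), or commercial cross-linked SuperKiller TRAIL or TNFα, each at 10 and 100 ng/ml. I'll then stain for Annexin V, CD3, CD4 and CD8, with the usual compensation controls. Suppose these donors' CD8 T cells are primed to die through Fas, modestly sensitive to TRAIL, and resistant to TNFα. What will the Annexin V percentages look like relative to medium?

Within the CD3+CD8+ gate, you would expect a large rise over medium with anti-CD95, a smaller rise with TRAIL, and essentially none with TNFα. Medium alone will have appreciable death, since T cells from people with HIV often undergo spontaneous apoptosis overnight, so subtract each donor's own baseline.

Inactive ligands could flatten the TRAIL response and mimic TNFα resistance. However, these are commercial preparations at conventional active doses, the TRAIL is already cross-linked for potency, and nothing suggests mishandling. Reagent failure is an unlikely exception, and TNFα-resistant cells would give a flat result either way.

As a rough illustration, if medium gives 15% Annexin V-positive cells, anti-CD95 might give 35–50%, TRAIL 17–20% at 10 ng/ml and 20–25% at 100 ng/ml, and TNFα about 15% at both doses. Donors will vary considerably, and the lower TRAIL dose may be indistinguishable from baseline. The expected order holds, with anti-CD95 well above TRAIL, and TRAIL modestly above both TNFα and medium.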